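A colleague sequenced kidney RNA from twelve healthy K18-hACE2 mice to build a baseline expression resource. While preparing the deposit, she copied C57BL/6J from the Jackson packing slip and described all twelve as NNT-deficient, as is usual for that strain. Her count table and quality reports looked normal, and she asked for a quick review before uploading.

Establish each mouse's Nnt genotype before depositing that description. This line began on C57BL/6J × SJL/J, and even Jackson-sourced cohorts can carry intact Nnt throughout. Gene totals cannot settle it, because the deleted allele is still transcribed. Count exact 31-base matches in the raw reads to retained exon 2 and deleted exon 9. Clear support for both means an intact allele is present. Ample exon 2 without exon 9 indicates homozygous deletion. Mark sparse samples unknown, and resolve those and zygosity by PCR for both alleles.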